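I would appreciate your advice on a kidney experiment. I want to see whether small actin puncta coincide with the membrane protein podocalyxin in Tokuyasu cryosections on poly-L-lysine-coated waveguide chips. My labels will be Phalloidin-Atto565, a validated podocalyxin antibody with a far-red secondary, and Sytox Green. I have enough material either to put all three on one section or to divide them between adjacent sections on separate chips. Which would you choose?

Put all three on one section. Splitting the labels is worth trying when phalloidin is paired with a CellMask membrane dye and the resulting spots overlap tissue. That pair can leave dense bright spots on these chips, for reasons still unknown, and they can be mistaken for actin puncta.

Your membrane marker is an antibody, so you do not have that combination. Phalloidin without the membrane dye does not give those spots, and it can combine cleanly with antibody and nuclear labels. Adjacent sections would cost you the fine colocalization that your question depends on.

Wash off the cryoprotectant with three 10-minute PBS washes at 37 °C, which is workable for kidney, and carry out your validated antibody staining. Add phalloidin at 1:100 in PBS for 15 minutes and wash twice for 5 minutes. Finish with Sytox Green at 1:500 for 10 minutes and two more washes. Keep your ordinary single-label and secondary-only controls, and look over the bare surface as usual. Then measure the overlap on the triple-labeled section.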